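A plant physiologist would naturally assume that the flashes used to measure photosynthesis are harmless, since they add so little light. Yet limited evidence suggests that flashing chilled, brightly lit Arabidopsis more often than hourly inhibits it, possibly by overloading machinery that cold has slowed.

Likewise, pipettes used to count connections between neurons can find too few, possibly because nucleotides spilling from their tips suppress transmission. In both cases, the measuring tool appears to alter the process, controls included.

**Exercise**

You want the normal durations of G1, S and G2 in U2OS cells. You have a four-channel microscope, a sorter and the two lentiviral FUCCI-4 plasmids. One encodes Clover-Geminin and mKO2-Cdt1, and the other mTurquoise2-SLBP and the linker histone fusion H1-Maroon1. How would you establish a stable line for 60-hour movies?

**Solution**

One label sits permanently on a structure that must work during the measurement. Such contact can change performance without visible injury.

The histone corresponds to the flashes or pipettes, and chromatin to the leaf or synapse. Stable lentiviral H1-Maroon1 can impair U2OS proliferation, perhaps by disturbing chromatin, although evidence is limited. Sorting for it risks reporting a slowed cycle as normal. Unlike the flashes, it remains however seldom you image.

Delete H1-Maroon1 before packaging, since the other three reporters distinguish G1, S and G2. Confirm the map, cut with EcoRI, gel-purify the backbone, religate and sequence. Give each vector its own resistance marker and select for four to seven days. Sort along the cycling trajectory, excluding the Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent. Finally, compare growth with parental cells.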